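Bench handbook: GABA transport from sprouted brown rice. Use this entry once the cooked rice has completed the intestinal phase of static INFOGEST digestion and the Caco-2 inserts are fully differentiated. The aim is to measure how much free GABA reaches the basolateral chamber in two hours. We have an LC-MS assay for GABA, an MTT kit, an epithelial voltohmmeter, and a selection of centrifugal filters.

1. Process a water digest identically, so that you can distinguish digestive fluid effects from rice effects.
2. Remove solids at 4,500 × g for 10 minutes at 4°C.
3. **Ultrafilter at 3 kDa**, using 4,000 × g for 60 minutes at 4°C. A 10 kDa membrane stops intact enzymes, but its filtrate can open the barrier at 1:10 and exaggerate transport, even with normal MTT.
4. Sterilize through 0.22 µm and store at −80°C. Compare GABA before and after ultrafiltration to detect losses.
5. Dose washed monolayers at 1:10 in serum-free, phenol red-free DMEM. Reserve 1:5 for foods you have tested, because tolerance varies.
6. Read transepithelial electrical resistance (TEER) just before and after exposure, including medium-only wells, because washing disturbs it. Calculate 100 × (treated after / treated before) / (control after / control before).
7. Dilute further unless this value and viability both reach 80% of control.

Laboratories do not all get the same outcome, so pilot these conditions with your rice before collecting data.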